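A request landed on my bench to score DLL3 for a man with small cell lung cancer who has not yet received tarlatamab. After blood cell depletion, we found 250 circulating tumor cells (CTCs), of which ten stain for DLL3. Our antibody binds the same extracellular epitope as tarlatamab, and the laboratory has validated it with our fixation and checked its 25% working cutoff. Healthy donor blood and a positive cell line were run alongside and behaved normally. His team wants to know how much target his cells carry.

So many unstained cells would make me pause if the antibody recognized DLL3's cytoplasmic tail. Splicing may alter that tail while leaving the drug's site intact, so the stain could miss a usable target. Here, however, the antibody and the drug share an epitope. A change confined to the tail would not hide that site from our stain, and I can score the sample in the ordinary way.

I will start by confirming that this run followed our validated fixation procedure. The positive line shows that the staining worked, and I will use the donor sample to set the background threshold.

Next I will review which cells were counted. Depleting blood cells avoids selecting only epithelial tumor cells, but the image review must be equally inclusive. Cells with DLL3 and no leukocyte markers belong in the count even when they have no epithelial signal.

If the counts stand, I will divide the positive CTCs by all CTCs. Ten divided by 250 is 4%, well below 25%. That cutoff is still provisional as a guide to benefit, but it has been checked for this antibody, and his result is nowhere near it.

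I will then issue the report: "DLL3 is low on sampled CTCs. The extracellular epitope bound by tarlatamab was detected on 10 of 250 cells (4%)." There is no reason to hold it for a second domain stain or for sequencing of the tail, because we have already measured the relevant site.

I will attach the usual limits. Expression below our detection threshold could be missed, and one blood draw may not represent every tumor site. The result makes benefit less likely, and his oncologist should weigh it with the rest of the clinical picture instead of using it as the sole ground for withholding treatment.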